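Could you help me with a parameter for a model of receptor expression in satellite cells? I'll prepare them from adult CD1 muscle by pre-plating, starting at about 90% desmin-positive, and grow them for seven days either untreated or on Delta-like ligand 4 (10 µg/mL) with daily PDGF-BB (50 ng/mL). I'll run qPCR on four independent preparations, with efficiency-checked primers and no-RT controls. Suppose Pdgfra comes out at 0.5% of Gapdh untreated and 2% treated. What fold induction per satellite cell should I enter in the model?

Dividing 2% by 0.5% gives us fourfold for the whole culture. To assign that to satellite cells, we need them to be the source of the transcript. But Pdgfra is a defining marker of fibro-adipogenic progenitors, which are likely to be among our 10% desmin-negative cells, while satellite cells express very little.

Could so few cells explain it? Suppose, roughly, that they express Pdgfra at 5% of Gapdh. At a tenth of the culture, they supply our entire untreated signal. At 40%, they supply our entire treated signal, with no induction in any cell. That shift takes only about 2.6 extra doublings relative to the myogenic cells over seven days. PDGF-BB is a strong mitogen for these progenitors, so this is quite plausible. Treatment might also push myogenic cells towards a pericyte-like state, but bulk qPCR cannot separate the two.

We therefore shouldn't enter four, and these data give us no per-cell value. The likeliest explanation is a change in the number or expression of contaminating cells. We should repeat with sorted or lineage-marked satellite cells and measure Pdgfra in the myogenic fraction at day seven. Until then, we leave the parameter undetermined, with no induction as a labelled placeholder.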